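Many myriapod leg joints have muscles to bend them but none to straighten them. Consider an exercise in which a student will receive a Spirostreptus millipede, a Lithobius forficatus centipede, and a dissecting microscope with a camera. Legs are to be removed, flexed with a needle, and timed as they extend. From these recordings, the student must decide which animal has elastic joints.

The decision requires an isolated joint. Freshly removed legs of both animals extend in a fraction of a second, and either elastic tissue or enclosed fluid could produce that movement.

Kill the animals with ethyl acetate and hold them in 1× PBS. Film comparable bends, as few as possible, at three stages.

1. Flex a leg while it is attached, and again after detaching it with the coxa intact.
2. Trim off the coxa and repeat. The millipede leg now takes several seconds. Its narrow coxa probably kept hemolymph in, although cutting might instead injure elastic muscles or a long tendon.
3. Cut across the middle of each segment bordering one joint, and flex this piece with both ends open. The millipede joint fails to extend, whereas the centipede joint remains fast.

The third stage carries the conclusion, since an open tube holds no pressure and fast recoil must then be elastic. Enter all the times in one table, but classify a joint as elastic only on the strength of that last recording.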